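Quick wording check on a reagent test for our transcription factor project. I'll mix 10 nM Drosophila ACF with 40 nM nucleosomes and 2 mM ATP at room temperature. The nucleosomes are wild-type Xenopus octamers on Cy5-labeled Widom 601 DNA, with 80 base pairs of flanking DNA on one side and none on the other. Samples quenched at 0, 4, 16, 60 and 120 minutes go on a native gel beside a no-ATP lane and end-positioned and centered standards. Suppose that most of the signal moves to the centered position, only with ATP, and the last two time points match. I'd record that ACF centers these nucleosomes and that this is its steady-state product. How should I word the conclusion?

The claim has two parts, the position of the product and its persistence. With 80 base pairs of flanking DNA, centering leaves about 40 on each side, a change that native gels resolve well. Both positional standards are present, so comigration supports the assignment at the resolution normally meant by centered.

Other causes of a mobility shift deserve a brief check. Bound ACF would retard the particle far more than repositioning does, and released DNA would run well ahead. Histone loss would have to yield a species that happened to match the centered standard, an unlikely main outcome for ACF acting on wild-type octamers. Spontaneous sliding off the 601 sequence is slight at room temperature and is covered by the no-ATP lane.

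Matching late samples could also mean that the reaction ran out of fuel. However, even at 200 ATP per minute per complex, 10 nM ACF would consume only 0.24 mM in two hours, leaving most of the 2 mM supply. Enzyme inactivation would be a more serious explanation if the reaction stalled with mostly starting material. Here most of a fourfold excess of nucleosomes reaches the center, which is where an enzyme that senses flanking DNA length should accumulate them.

Finally, steady state describes the population, so it allows individual nucleosomes to keep moving around the midpoint and a minority to lie off center. Agreement between 60 and 120 minutes supports that ordinary usage, and a reagent test needs no stronger mechanistic claim.

The intended conclusion can be recorded with confidence: “ACF centers end-positioned 601 nucleosomes in an ATP-dependent manner. Under these conditions, the centered nucleosome is the predominant steady-state product on native gels, with no further change between 60 and 120 minutes.”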